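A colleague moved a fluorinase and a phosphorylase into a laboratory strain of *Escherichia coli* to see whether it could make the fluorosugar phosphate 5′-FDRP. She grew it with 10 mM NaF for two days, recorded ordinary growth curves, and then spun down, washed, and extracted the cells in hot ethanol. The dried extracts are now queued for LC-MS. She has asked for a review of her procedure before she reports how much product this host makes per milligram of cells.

The usual practice is to extract the pellet and discard the broth, which misses any product that has left the cells. A phosphate's charge only restricts its passage across an intact membrane. In fluoride-fed *Pseudomonas putida*, 5′-FDRP ends up mostly in the medium, and fluoride can damage membranes while growth looks normal. That evidence is limited to one host, so she needs to establish the split in *E. coli* herself.

The essential change is to repeat the cultures and analyze the supernatant, using standards that reach below 1 µM. She should collect medium and cells before adding fluoride and at about 2, 24, and 48 hours, because released product builds up over time. The precursor 5′-FDA needs its own measurement in each fraction, since it may stay with the cells.

She should also save the wash and spike spare pellets with a known amount of product before extraction. Recovery is the increase in measured amount divided by the amount added. Uncorrected losses during heating and drying would exaggerate the share outside.

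Each amount is concentration times volume divided by recovery, scaled to the same culture volume. With M in the medium, W in the wash, and P in the pellet, the extracellular share is M/(M + W + P). If the pellet is below the quantification limit, she should use that limit and report a lower bound on the share. The yield she wants is the total divided by cell dry weight.

At about 24 hours, she should stain producers and nonproducers with propidium iodide after growth with NaF, equimolar NaCl, or no added salt, normalizing fluorescence to cell density. Extra staining only with NaF implicates fluoride.

Finally, she should measure the extracellular share of a cytoplasmic marker. A share matching the product's suggests lysis, whereas a much higher product share leaves export, small-molecule leakage, and intracellular breakdown open.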